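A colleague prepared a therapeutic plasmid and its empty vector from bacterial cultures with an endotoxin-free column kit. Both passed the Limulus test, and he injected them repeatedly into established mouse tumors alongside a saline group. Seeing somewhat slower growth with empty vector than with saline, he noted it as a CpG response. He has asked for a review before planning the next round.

Most people would next try a CpG-depleted backbone, but he should repurify first. Kit-purified plasmid can carry bacterial immunostimulants that the Limulus test misses, and Triton X-114 extraction can largely remove the delay while leaving every CpG intact.

Using endotoxin-free reagents, he should bring both plasmids to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. He then vortexes in 0.03 volumes of TE-equilibrated detergent, ices for 15 minutes and warms to 37°C for ten. A two-minute, room-temperature spin at 400 × g leaves the DNA on top. After three extractions, he precipitates with 0.7 volumes of isopropanol, washes with cold 70% ethanol and redissolves in TE.

Support for this precaution is thin, so he should compare growth curves for saline and one vector batch before and after extraction, matched for dose and supercoiling. If the delay survives, DNA sensing deserves attention. In either case, extracted vector becomes his main control.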